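Changing tyrosine to phenylalanine is meant to show how a protein behaves without phosphate. In one bacterial kinase, however, the altered tail behaves as if phosphorylated. The probable reason is that the missing hydroxyl also secures a neighbouring subunit, a contact that phosphate would likewise break.

Adding a sugar at position 289 of an HIV envelope protein is meant to identify antibodies against a gap in its sugar coat. The same mutation shuts out antibodies against an adjoining site, which are then miscounted as gap antibodies.

The chemistry differs, but each tool takes away two things while its user keeps track of one.

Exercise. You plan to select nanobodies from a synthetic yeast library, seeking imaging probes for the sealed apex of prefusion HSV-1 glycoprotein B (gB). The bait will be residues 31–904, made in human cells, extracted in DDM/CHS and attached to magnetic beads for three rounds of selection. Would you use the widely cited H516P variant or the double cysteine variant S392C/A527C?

Solution. One candidate prevents an unwanted shape by making a structural element unfavourable. Any other shape containing that element is then exposed to the same penalty.

The proline is the counterpart of the phenylalanine or the added sugar. Its recognised effect is to oppose the straight central helix of postfusion gB. Its uncounted effect is the loss of closed gB, probably because that also needs the helix straight. H516P gB sits in a primed intermediate with its apex cracked open, so selection would discard the very nanobodies you want.

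Use S392C/A527C with no proline. This disulfide fastens domain II to the central helix in the closed geometry and gives uniformly closed trimers. Verify the bait by cryo-EM, since "prefusion-specific" antibodies may recognise both states. Because the cross-link distorts the loop around residue 392, retest your hits on full-length wild type, which is about 80% closed when extracted in DDM/CHS at pH 8.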